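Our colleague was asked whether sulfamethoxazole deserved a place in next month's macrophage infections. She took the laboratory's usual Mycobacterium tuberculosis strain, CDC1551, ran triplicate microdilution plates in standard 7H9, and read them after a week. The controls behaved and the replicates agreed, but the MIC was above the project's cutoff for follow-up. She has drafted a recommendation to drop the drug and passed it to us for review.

A sulfonamide MIC depends on whether the bacteria can recycle methylfolate in the medium used. Two methionine synthases do that job: MetH needs vitamin B12, and MetE is repressed by it. CDC1551 has a truncated MetH but manages on MetE in 7H9, which lacks B12. Host cells appear to supply the vitamin, leaving neither enzyme working. Her plates could therefore understate potency by tenfold or much more, and the recommendation should wait for these steps.

1. Confirm the metH truncation in her stock. Add an intact reference such as H37Rv, and a matched complemented strain if one is available.

2. Make 4.7 g/L 7H9 containing 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol. The effect needs confirming in this base.

3. Most importantly, test each strain unsupplemented, with B12, and with B12 plus 1 mM L-methionine. Begin at 1 µM cyanocobalamin, shielded from light, and increase it until the MIC levels off.

4. Give each strain and medium its own drug-free wells. B12 alone can starve CDC1551 of methionine, and no MIC is valid unless its control grows.

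5. Use twofold dilutions from about 0.03 to 64 µg/mL, with roughly 10,000 washed cells per well. Read with MTT after seven days at 37°C.

6. Divide the unsupplemented MIC by the B12 MIC. Only the defective strain should give a large ratio. If methionine leaves much of the shift in place, starvation alone is an unlikely cause.

7. Count colonies from treated and untreated macrophages at 0 and 72 hours for both genotypes, keeping 10% fetal bovine serum as a B12 source.

She should claim general activity only if the intact strain also responds. Support comes from few strains and cultured cells, and the trapped folate is inferred in tuberculosis, so none of this establishes benefit in patients.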